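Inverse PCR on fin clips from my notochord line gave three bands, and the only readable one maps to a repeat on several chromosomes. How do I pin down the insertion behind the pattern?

Your line probably carries several insertions, and the readable band may not be the one driving the pattern. I'd find the band that tracks with notochord expression, then read far enough from it to reach unique sequence.

Outcross a carrier and prepare DNA from about 20 expressing and 20 non-expressing larvae individually. If it's a Gal4 line, cross to homozygous UAS fish so every carrier can show expression. The right insertion will be in every positive and absent from the negatives, barring occasional silencing. Negatives that carry the transgene are especially useful because they identify the passengers.

- Repeat the inverse PCR on a few of each, from both transposon ends, with two or three enzymes separately. For Tol2, MboI, HaeIII and AluI are common choices, but check their sites against your primers. Ligate dilute, at about 1 to 2 ng/µl, to favour circles.
- Gel-purify and clone each nested product, then sequence several colonies, since unreadable bands are often mixtures. Trust only reads that run from the transposon end into genomic DNA.
- If the candidate is still repetitive, use a six-base cutter or linker-mediated PCR to get a longer flank. The opposite end may already be in unique sequence, and matching 8 bp target duplications will help you pair Tol2 flanks.
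- If it's a gene trap, try 5′ RACE from the reporter on RNA from positive larvae. This identifies the trapped transcript and bypasses intronic repeats.

Confirm the candidate by PCR across both junctions, with genomic primers in unique sequence, on about 50 sorted larvae. An in situ showing notochord expression of a nearby gene adds good support, though enhancers can act over long distances.

If one more round fails, use nanopore sequencing of high molecular weight DNA at roughly 15 to 20 times coverage, which should span most repeats. Meanwhile, raise positives with the fewest bands to establish a single-insertion stock.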